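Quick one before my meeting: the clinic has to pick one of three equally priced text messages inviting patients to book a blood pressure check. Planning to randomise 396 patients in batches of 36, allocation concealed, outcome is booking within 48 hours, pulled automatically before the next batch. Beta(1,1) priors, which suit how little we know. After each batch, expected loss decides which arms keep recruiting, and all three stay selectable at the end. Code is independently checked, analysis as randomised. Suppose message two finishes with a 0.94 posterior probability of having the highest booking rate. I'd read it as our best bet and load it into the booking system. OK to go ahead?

With 396 patients we have eleven batches, and about 132 patients per message if every arm keeps recruiting. At an illustrative booking rate of 25%, the uncertainty on a difference between arms is roughly five percentage points. We can therefore spot large differences, while small ones may stay unresolved but would also cost little if we chose wrongly. Each prior carries the weight of about two patients, so the data soon dominate.

Could allocation run ahead of the outcomes? Bookings are counted at 48 hours and pulled before the next batch, so no pending responses get mistaken for failures. Early bad luck is possible with only twelve patients per arm in the first batch. However, a thinly sampled arm keeps a wide posterior, expected loss takes that uncertainty into account, and all three remain selectable. Changing booking rates could distort comparisons if arms recruit at different times, but the trial could finish in roughly three to four weeks, and nothing described suggests a substantial trend.

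We might also worry that repeated looks undermine the 0.94. Under the stated model and priors, allocation based on observed outcomes does not invalidate the posterior. The winner's observed advantage may be somewhat flattering, but we are choosing a message rather than promising an effect size.

Nor do we need to reach 0.95. The clinic must pick one, and the prices are equal. There is a 6% chance that another message is better, and if it were better by roughly two or three points, our expected loss would be only one or two bookings per thousand invitations. A rival would need an unusually large possible upside to overturn that choice.

The remaining risk of choosing a meaningfully worse message looks small, and I am confident that your reading is reasonable. Go ahead as planned, and load message two as the best bet if it finishes that way.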